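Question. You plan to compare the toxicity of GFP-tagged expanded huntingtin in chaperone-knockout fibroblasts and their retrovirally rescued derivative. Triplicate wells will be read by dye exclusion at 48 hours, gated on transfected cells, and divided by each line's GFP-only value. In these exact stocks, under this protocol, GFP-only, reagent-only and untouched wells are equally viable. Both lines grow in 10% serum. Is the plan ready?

Model answer. Unequal transfection efficiency is the obvious worry, but gating keeps untransfected cells from diluting the result.

More interesting is that the baseline is itself a treatment, and a harmful baseline conceals harm. In yeast, an hour's warming to inactivate a mutant protein can suppress stress granules in the normal controls too, masking real defects. Likewise, if GFP killed only the knockout, its denominator would shrink and the rescue would be understated.

That requires GFP to lower viability. Here it matches reagent-only and untouched wells in the very derivatives being assayed, so neither denominator is depressed. Run the plan as written and divide by GFP, which has the advantage of comparing transfected cells with transfected cells.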